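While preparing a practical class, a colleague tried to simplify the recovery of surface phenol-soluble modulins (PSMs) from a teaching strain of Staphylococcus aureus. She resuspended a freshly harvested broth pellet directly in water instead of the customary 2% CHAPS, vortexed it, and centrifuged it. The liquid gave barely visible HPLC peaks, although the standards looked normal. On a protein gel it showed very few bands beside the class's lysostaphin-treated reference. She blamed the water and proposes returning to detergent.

Her reading is sound. Weak PSM peaks can be misleading when cells have been digested before extraction, because a cleared lysate can recover less than an intact-cell wash. Adsorption to released proteins or lipids is one untested explanation. Her cells, however, went straight from harvest into the wash, and the sparse gel lane supports their having stayed intact. Only the gel reference received lysostaphin.

The ordinary explanation is enough: water does not remove surface PSMs effectively. Switching to 5 M sodium chloride would not help either.

She should pellet another 5 ml of overnight culture, vortex it for 10 minutes in 300 µl of 2% CHAPS, and centrifuge at about 20,000g for 5 minutes. The supernatant can then go through the class's normal HPLC preparation and calibration. She could also use 6 M guanidine hydrochloride, which gives good recovery with little column damage. The handout should call the result extractable surface PSM. No investigation of losses to cell debris is needed before the class goes ahead.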